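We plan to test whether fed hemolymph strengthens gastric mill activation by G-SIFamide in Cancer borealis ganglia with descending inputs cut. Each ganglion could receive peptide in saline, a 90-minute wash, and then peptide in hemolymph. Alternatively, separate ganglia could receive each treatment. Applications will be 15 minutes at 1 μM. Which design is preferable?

Reusing tissue raises the possibility that its response will fade, much as gene silencing weakens in ageing cultures of the microbe Schizochytrium despite a promoter chosen for steadiness. Here, however, fading requires an earlier desensitizing exposure. G-SIFamide at 1 μM in hemolymph, or 10 μM in saline, provides one, suppressing gastric mill activation for hours while sparing the pyloric response.

Our first treatment is 1 μM in saline, which causes no detectable desensitization, and nothing follows the hemolymph treatment. Use the paired design as written, since it saves animals and controls for differences between them. Compare the two responses within each ganglion, recognizing the rhythm by inferior cardiac bursts of at least one second.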